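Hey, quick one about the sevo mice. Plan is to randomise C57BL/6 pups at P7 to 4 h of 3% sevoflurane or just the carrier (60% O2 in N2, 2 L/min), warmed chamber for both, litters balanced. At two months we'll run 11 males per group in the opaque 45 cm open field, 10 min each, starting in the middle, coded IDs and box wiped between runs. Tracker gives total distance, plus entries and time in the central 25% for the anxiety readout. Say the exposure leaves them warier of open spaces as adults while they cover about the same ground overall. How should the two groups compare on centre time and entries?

The open field sets a mouse's urge to explore against its preference for staying near walls. A warier animal does more of its walking around the edge, crosses the middle less often and leaves it sooner. Centre scores can also fall simply because a mouse moves less, but that would need a difference in activity between the groups. You're assuming they cover about the same ground, and your tracker measures that directly, so it wouldn't explain a gap here. Starting in the middle adds a little centre time for both groups, usually just seconds out of the 600.

So the sevo mice should spend less time in the centre and make fewer entries than the carrier controls, with similar total distance and more of their tracks along the walls and in the corners. Controls will favour the edges too, probably spending well under 25% of the session in the centre, but the exposed group should sit lower still. That pattern would support increased anxiety-like behaviour.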